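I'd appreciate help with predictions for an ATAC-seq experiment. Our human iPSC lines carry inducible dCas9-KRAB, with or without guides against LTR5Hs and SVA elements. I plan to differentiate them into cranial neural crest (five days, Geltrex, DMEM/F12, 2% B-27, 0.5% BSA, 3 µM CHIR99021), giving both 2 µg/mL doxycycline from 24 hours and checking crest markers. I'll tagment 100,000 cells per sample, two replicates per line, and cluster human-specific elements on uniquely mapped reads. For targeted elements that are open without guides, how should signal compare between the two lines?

The straightforward prediction is lower ATAC signal in the line with guides. dCas9-KRAB recruits KAP1 and SETDB1, which promote H3K9 trimethylation and chromatin compaction, reducing Tn5 access. Four days of doxycycline is normally enough for this, while dCas9-KRAB without guides should leave the same elements open.

One might wonder whether the open elements reflect this CHIR-based protocol more than cranial neural crest identity. Some may, but that would undermine your comparison only if the lines experienced different conditions or reached different states. Both receive the same medium, matrix, timing and doxycycline, and you are checking crest markers. The protocol helps determine which elements start open, whereas your question is what happens when KRAB is recruited to them. An element opened by WNT signalling should still be repressible.

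Unique mapping will undercount the youngest repeats, but does so in both lines, so it limits which copies you can see without changing the direction of the effect. With two replicates, the pattern across the cluster will be more reliable than any single element.

The prediction holds. Targeted LTR5Hs and SVA elements that are open without guides should show clearly reduced accessibility with guides, with the extent varying according to guide match and binding, while most untargeted peaks remain similar.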